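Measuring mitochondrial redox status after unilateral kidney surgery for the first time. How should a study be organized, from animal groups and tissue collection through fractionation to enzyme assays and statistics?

I'd compare operated and sham animals at one time point, collecting both kidneys separately. The opposite kidney compensates, and after prolonged obstruction its mitochondria may be impaired too, so it can't replace a sham. Similar results on the two sides could mean both are affected. Eight per group is a reasonable start, refined by a pilot of three or four. Seven days suits obstruction and 24 hours suits acute ischemia-reperfusion. For nephrectomy, compare the remaining kidney with the same side in shams. Randomize, code the samples and include every group on each harvest day.

Under anesthesia, flush briefly with cold saline, since blood contributes antioxidant enzymes. Immediately snap-freeze some cortex, fix a slice for histology, and chill the rest in 250 mM sucrose, 10 mM HEPES and 1 mM EGTA at pH 7.4. Practice on spare animals first, because handling easily changes redox state.

Homogenize gently, spin at 800 g for ten minutes, then spin the supernatant at 10,000 g for ten minutes and wash twice, all at 4°C. Check enrichment and contamination with COX IV, LDH and catalase. Kidney is rich in peroxisomes, so add Percoll when purity matters more than yield.

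Make the GSH to GSSG ratio your primary outcome. Treat the GSSG aliquot immediately with N-ethylmaleimide to prevent artificial oxidation, then acidify, removing excess reagent before any recycling assay. Add aconitase, MnSOD with cyanide to inhibit the copper-zinc enzyme, glutathione peroxidase and glutathione reductase. Run aconitase fresh, along with respiration or Amplex Red peroxide measurements if available. The other enzymes keep in single-use aliquots at minus 80°C. Assay within the linear range, put a pooled reference on every plate, and report per protein and per citrate synthase, since injury changes what the pellet contains.

Average technical replicates and fit a mixed model with surgery, side and their interaction, with animal as a random effect and harvest day as a block. Plan two comparisons, each kidney against its matching sham side, with Holm correction and confidence intervals. Do this for every endpoint, since the opposite kidney can be normal in one assay and altered in another.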